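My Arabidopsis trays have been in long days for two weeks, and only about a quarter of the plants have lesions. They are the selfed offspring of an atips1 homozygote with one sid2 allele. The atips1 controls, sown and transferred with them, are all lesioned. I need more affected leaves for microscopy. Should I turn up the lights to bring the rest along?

Leave the lights alone, since your controls show that induction worked. Though usually recessive, sid2 can prevent atips1 lesions with just one copy, so three clean plants per lesioned one is expected. The evidence is narrow, so confirm it by genotyping both classes. Lesioned plants should have two functional SID2 copies, while clean ones should be about two thirds heterozygous and one third homozygous for sid2. If so, raise four plants for each lesioned one you need, with extra for chance and germination, and never label a clean plant a double mutant without PCR.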